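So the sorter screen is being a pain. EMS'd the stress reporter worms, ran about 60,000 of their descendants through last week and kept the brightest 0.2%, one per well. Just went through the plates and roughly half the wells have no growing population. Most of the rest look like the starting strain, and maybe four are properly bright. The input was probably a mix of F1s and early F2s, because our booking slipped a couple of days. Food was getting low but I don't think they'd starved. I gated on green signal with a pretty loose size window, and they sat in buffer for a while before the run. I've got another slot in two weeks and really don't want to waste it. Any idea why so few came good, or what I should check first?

My best bet is that the gate mostly caught big or stressed worms. Total green signal rises with size, and low food and waiting in buffer can induce stress reporters. Still, four bright lines from about 120 wells is a useful result if they breed true.

I would tackle the causes in this order.

1. Mixed ages and a loose size window favour the largest animals. Check this first by plotting green against time of flight in last week's file. If your picks cluster at the large end, synchronise, tighten the window and gate on green relative to size. This also helps exclude clumps.
2. Handling may have caused temporary induction. Compare well-fed and nearly starved parental worms, each freshly washed or held in buffer as long as last time. If the bright tail grows, feed more generously and wash off small batches just before sorting.
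3. Many animals were probably F1s, which show only dominant mutations and would have outshone the smaller F2s. Bleach gravid F1s to get a clean F2 population, checking beforehand that L1 arrest doesn't induce your reporter.
4. The empty wells probably reflect sick, sterile or dead animals, which selection for high stress signal enriches, though dispensing could also be at fault. Look for corpses or lone adults, and sort a plate of untreated worms. Missing worms indicate dispensing trouble, while about 90% growth points to the mutants themselves.

Two weeks is enough for fresh EMS treatment, allowing about seven to eight days at 20°C to reach F2 L4s or young adults. Stagger two batches in case the booking slips. On the day, run identically handled parental worms first to set the gate. If false positives persist, sort the top 0.5 to 1% in bulk onto food and single those still bright a day later.

Meanwhile, retest, freeze and backcross your four. They could be siblings, so keep separate pools next time.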